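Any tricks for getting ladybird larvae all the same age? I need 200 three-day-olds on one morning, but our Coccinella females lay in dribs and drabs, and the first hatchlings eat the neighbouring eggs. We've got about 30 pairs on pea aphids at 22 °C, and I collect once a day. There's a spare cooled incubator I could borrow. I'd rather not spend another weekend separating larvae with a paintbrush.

Borrow the incubator and bank the eggs in the cold, then warm them all together. Development nearly stops at 10 to 12 °C, so several days' laying should hatch within about a day.

- Line the adults' boxes with folded paper and feed aphids to excess, since laying follows food supply. Housing females singly, with occasional access to males, reduces egg eating.
- Collect morning and evening for four or five days, cutting out each clutch on its paper. Chill it straight away in a dish at about 70 to 80% humidity, avoiding condensation. Keep storage under a week, as hatch falls with time.
- Bank 400 to 500 eggs to cover infertility, chilling losses and cannibalism. Even five clutches of 20 a day will get you there.
- Move everything to 22 °C about seven days before you need the larvae, allowing roughly four days to hatch and three to grow.
- Give each clutch its own ventilated pot with crumpled paper, and add plenty of small aphids when the eggs darken. Hatchlings sit on their shells for up to a day, and should find food as soon as they disperse. Top up daily.
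- Check hatching twice a day and mark the time on each lid, so you can select whole pots of the right age without sorting larvae.

You'll still lose some eggs to siblings, but many of those are infertile or late anyway, and collecting extra is easier than preventing it. On the morning, tap the larvae off the paper into a tray with Fluon-coated sides.

Try a few clutches first, chilled for zero, three and five days, to check hatch rate and timing. In the experiment, spread clutches and storage times across treatments.

If your strain dislikes the cold, hold just two or three days' eggs at about 15 °C. They will keep developing slowly, so warm the youngest first. If that leaves you short, run two blocks of 100, provided the design allows it.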